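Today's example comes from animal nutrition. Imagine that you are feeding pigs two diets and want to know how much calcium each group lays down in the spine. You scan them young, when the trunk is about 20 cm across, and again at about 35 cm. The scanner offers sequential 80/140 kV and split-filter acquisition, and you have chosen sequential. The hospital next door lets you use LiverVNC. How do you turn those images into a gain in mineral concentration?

Notice that the pig grows between visits. What does that do to calcium's ratio of low-energy to high-energy enhancement? Many of you will say that it drops. With a split filter it can, but with sequential scans it can go up. You have to measure it.

Now, this program was written for iodine. It takes whatever ratio you give it as a head-sized value and shifts it as far as iodine would need. For calcium, that is too far.

Write this down: the fraction you recover is about the true ratio minus one, divided by the effective ratio minus one. In your small pig, the two nearly agree. In your large pig, the denominator is inflated, so you recover about four fifths, and the rest stays bright in the supposedly calcium-free picture. You have just understated the gain. Had you chosen the split filter, the denominator could have shrunk towards zero or changed sign, pinning the bone at the bottom or top of the scale.

So here is your procedure. Put a range of calcium concentrations into phantoms of both trunk sizes, and scan them exactly as you scan the pigs. Plot low-energy HU against high-energy HU. Those two slopes give you your trend, and each is the ratio to enter for that age.

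Next comes the crucial move, which is to turn the iodine beam-hardening correction off. Leave it on with the large phantom's slope, and you have allowed for growth twice.

Then select basis materials that resemble the background, say fat and resin for resin inserts. Make an enhancement-versus-concentration curve for each size. Lastly, inspect the virtual non-contrast values beside a blank insert. If richer inserts look progressively brighter, your ratio is too high. If they look darker, it is too low.

Would more dose help? No, you would get a smoother picture with the same bias. And remember that these magnitudes come from one machine and software release, so let your own phantoms have the last word.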